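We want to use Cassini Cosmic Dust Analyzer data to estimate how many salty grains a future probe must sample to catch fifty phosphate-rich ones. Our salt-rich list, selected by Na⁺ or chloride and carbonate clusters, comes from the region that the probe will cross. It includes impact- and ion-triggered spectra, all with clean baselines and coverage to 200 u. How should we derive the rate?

Regional variation would be most people's concern, but your data come from the right place.

Consider instead how entries earned their place on the list. Requirements drawn from familiar examples tend to miss the less familiar ones. A drug-pocket score threshold from soluble proteins, for instance, rejects many real receptor pockets, probably in part because rival sites draw off the simulated probes.

Your overlooked pockets are phosphate grains. A spectrum triggered by Na⁺ lacks that line, and while clusters rescue the other salts, phosphate apparently goes unlisted. Its rate would probably be nearly threefold low, inflating your sampling requirement accordingly.

Check that your phosphate spectra are concentrated in the impact-triggered mode. If so, count only that mode: with k phosphate spectra among N salty ones, you need about 50N/k grains on average. Carry through an exact binomial interval, and keep the unrestricted rate for a conservative budget, in case phosphate grains trigger on impact more readily.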